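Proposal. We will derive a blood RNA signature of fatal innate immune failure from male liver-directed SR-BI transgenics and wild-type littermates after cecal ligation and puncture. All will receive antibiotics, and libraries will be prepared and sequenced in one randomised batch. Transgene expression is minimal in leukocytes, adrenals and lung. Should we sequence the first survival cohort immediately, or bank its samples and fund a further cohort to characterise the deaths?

Review. Batch effects, the standard objection to such signatures, are covered by your single randomised run.

My concern is the assumption that a change confined to one tissue has consequences confined there too. Altering traffic in a blood-borne precursor can starve a distant gland, and the missing product then affects cells everywhere.

In this line the liver probably siphons off the HDL cholesterol that the adrenals would store. They can be virtually without lipid at rest, minimal expression notwithstanding, and produce too little corticosterone during sepsis. Your signature of immune failure could partly describe hormone deficiency.

Please bank the samples. In the further cohort, quantify cortical lipid and compare septic corticosterone between genotypes, and randomise each genotype to steroids or vehicle for survival. Give 1.6 mg/kg 6α-methylprednisolone and 40 µg/kg fludrocortisone acetate subcutaneously on completing surgery, then half doses daily for four days. Steroids can injure controls and so narrow the gap without rescuing anything, which makes each genotype's vehicle arm the proper reference. If transgenics improve against theirs, and the adrenal measurements agree, do not label their excess deaths as purely immune.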